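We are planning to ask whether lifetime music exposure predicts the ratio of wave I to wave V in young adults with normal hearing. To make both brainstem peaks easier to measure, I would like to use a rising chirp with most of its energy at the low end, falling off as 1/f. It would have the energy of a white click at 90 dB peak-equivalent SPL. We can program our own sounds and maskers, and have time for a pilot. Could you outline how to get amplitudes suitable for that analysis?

Change the spectrum before collecting any ratios. At this level, a 1/f chirp does little or nothing for wave I and gives much less wave V gain than a white chirp. Both raise the response from below 0.5 kHz by some 40% over a matched click, but 1/f lowers the basal response by up to a third. The likeliest reason is that powerful low frequencies also activate the base, at a different moment from the high frequencies, so the responses add poorly. Adaptation or suppression is a less favoured possibility.

1. Generate a white chirp from 0.25 to 8 kHz that compensates a delay of 4.54 × f^(−0.436) ms, with f in kHz. Keep your planned energy and present it 20 times per second.

2. Record a click with the same spectrum and energy in every participant. Simulating a chirp by shifting click responses would hide any amplitude loss.

3. If you still want the tilt, add the 1/f chirp and its own matched click to the pilot. Record all four sounds in the same listeners, in quiet and in spectrally matched noise highpassed at 2 kHz, set to 80 dB SPL before filtering.

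4. Subtract each masked waveform from its quiet counterpart to obtain the basal contribution. A convenient way to score it is to align chirp and click, integrate absolute amplitude over 2–9 ms, and compute 100 × (chirp − click)/click. A negative number means a loss. The tilt is acceptable only if it causes none and equals white's benefit in quiet.

5. Measure waves I and V consistently, and keep click and chirp ratios separate. White enlarges wave V more than the wave I trough, so the stimulus itself affects the ratio.

Unless the tilt passes both tests, give everyone the white chirp and relate those ratios to music exposure.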